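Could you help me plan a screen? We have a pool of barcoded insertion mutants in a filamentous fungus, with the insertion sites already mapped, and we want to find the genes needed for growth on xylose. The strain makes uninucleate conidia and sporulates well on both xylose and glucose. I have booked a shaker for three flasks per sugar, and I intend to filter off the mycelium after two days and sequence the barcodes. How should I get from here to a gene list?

Replace the flasks with agar plates, and sequence newly formed conidia. Mycelium from liquid can give replicate gene-fitness correlations near 0.1, whereas a spore-to-spore assay gives roughly 0.6. The likely, though unproven, reason is that hyphae grow and fuse without separating into cells that remix, so lucky germlings dominate the biomass. Sporulation puts nuclei back into mixable units.

1. Revive the pool on rich agar supplemented with amino acids, nucleobases, and vitamins, and collect fresh conidia.
2. Save a portion as the starting reference. Spread the rest on replicate plates of minimal agar with 1% xylose or 1% glucose. The glucose plates let you exclude mutants that sporulate poorly everywhere.
3. Incubate until new conidia mature. Allow about 84 hours at 28 °C for Trichoderma atroviride, and adjust for your species. Harvest and mix each replicate's conidia, extract DNA, and sequence the barcodes.
4. Keep insertions in the central 90% of coding regions. Require three reads per barcode and twenty per gene, summed across the samples being compared.
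5. Calculate barcode fitness as log2(final relative abundance / reference relative abundance), and average within genes.
6. Call a xylose-specific defect when fitness is below −1.5 and fitness divided by its estimated standard error is below −3, against both the starting reference and glucose.
7. Favor genes supported by several insertions, or by flasks as well if you run them, and confirm them with individual mutants. A sparse library may leave most genes unscored.

Run a pilot first, because the evidence for this advice is narrow and does not separate the effect of plates from timing or reference preparation. Check both replicate correlations and the loss of known xylose pathway mutants. Those mutants can drop out even when most scores are noise, and a shared reference or sporulation effects can inflate correlations, so neither check is enough alone.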